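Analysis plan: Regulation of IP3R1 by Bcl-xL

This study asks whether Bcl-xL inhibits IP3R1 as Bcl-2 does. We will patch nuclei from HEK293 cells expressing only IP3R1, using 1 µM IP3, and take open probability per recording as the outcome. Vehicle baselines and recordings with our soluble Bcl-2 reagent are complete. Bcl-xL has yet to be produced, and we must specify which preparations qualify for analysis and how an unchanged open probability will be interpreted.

The obvious choice is to copy the anchorless Bcl-2 design and accept any well-folded batch. However, Bcl-xL without its anchor can be highly stable yet fail to inhibit. Our primary analysis will therefore compare vehicle with full-length Bcl-xL (residues 1–233) at 0.1, 0.3 and 1 µM. Batches qualify only if intact mass excludes tail clipping and tens of nanomolar roughly halve Bax-driven liposome leakage. Null results from other material will not count against regulation. Because evidence for anchor dependence is limited, we will test the truncation in parallel.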